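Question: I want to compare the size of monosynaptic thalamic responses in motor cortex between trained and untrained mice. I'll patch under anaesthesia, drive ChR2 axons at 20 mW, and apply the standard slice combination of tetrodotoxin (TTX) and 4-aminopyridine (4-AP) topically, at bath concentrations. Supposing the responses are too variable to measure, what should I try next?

Best answer: Before adding anything, consider that your isolation method comes from a different preparation. A balance between suppressing activity and boosting it need not survive such a move. Your dilute TTX might leave deep cells firing, while 4-AP, a convulsant, makes them more excitable. Network input could then swell and scatter the amplitudes, and be mistaken for an effect of training.

Try dropping the 4-AP and raising topical TTX to 1 mM. In living motor cortex, brightly lit axons still produce direct synaptic potentials under TTX alone, whereas relayed ones disappear. This departure from slice behaviour has no established explanation.

Wait until current steps no longer trigger spikes, then measure what persists, keeping pulses at 2 ms and 20 mW in both groups. In a few cells, verify that the remainder is synaptic by abolishing it with topical 20 mM NBQX and 30 mM AP5.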